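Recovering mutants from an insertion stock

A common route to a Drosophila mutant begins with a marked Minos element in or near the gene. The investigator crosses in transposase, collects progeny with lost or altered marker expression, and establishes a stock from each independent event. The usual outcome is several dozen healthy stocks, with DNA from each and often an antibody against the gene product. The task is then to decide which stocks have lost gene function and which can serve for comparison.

Each stock is the product of a separate break and repair event, and the marker reveals little about the state of the gene afterward. It is customary to amplify across the site and keep deletions that reach exons. However, a chromosome with complete excision and intact exons may yield no detectable protein. Small or distant changes leave the band looking normal, so a good antibody should be the first screen.

1. Validate the antibody in a tissue rich in the protein. The signal must disappear in a known null or in homozygous deficiency embryos.

2. Stain every stock, as homozygotes or over a deficiency, together with positive and null controls. This step matters most. A normal PCR product never justifies discarding a stock or adopting it as a control.

3. Measure unsaturated images. Let S be the mean intensity of the structure minus background from that image, and calculate residual signal as (S_line − S_null)/(S_control − S_null). Derive cutoffs from variation among control animals. Retain reproducibly low stocks, and release normally staining ones that show no other evidence of damage.

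4. Cross candidates to a deficiency and, where possible, an independent null. Compare staining and quantitative phenotypes with the corresponding heterozygotes. Retain those that fail to complement, and test cDNA rescue.

5. Sequence the complete locus, including introns. To separate new lesions from polymorphisms, compare it with the parental chromosome and a precise excision of normal protein level and phenotype.

6. Examine any small noncoding change for conservation across Drosophila species. Strong conservation suggests a regulatory role, but a genetically confirmed allele is kept either way.

The evidence for this hazard is a single allele, and its frequency is unknown. These tests implicate the gene without proving that a particular change is responsible. Absent staining cannot separate nulls from strong hypomorphs, so important findings require an independent allele. Staining may also miss inactive proteins that retain the epitope and isoforms that lack it. When the antibody is unreliable or a coding deletion is essential, begin with PCR and accept that some alleles may be lost.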